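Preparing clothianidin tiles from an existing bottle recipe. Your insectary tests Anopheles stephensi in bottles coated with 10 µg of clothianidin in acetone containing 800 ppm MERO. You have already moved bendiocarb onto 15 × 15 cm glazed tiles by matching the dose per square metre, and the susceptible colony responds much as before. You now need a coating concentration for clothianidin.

Matching by area works roughly for insecticides in plain acetone. Those needing MERO can be about 10–200 times less potent on tiles, so susceptible mosquitoes would appear resistant. Settle MERO first, because it affects clothianidin far more on tiles than in bottles. Start at 2000 ppm and confirm survival on MERO-only tiles. Extra adjuvant will not close the gap, so next expose your susceptible colony to fivefold dilutions from 500 to about 0.006 mg/m². Take twice the concentration killing 99.9% as a provisional dose. Evidence is limited, so confirm it on independently coated batches.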